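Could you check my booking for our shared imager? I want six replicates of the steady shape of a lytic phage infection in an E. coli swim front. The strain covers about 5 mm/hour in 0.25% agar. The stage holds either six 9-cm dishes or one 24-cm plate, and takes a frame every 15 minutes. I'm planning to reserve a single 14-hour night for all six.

That schedule lets the container decide when the process has finished. Where movement slowly reshapes the signal directing it, an early phase can look orderly and reproduce beautifully, yet later reverse.

Your night would yield six straight, widening sectors, all transient. Attractant spared by the killing pulls the flanks inward, but the turn takes about a day and reunion roughly 30 hours, well beyond a small dish's rim. You would miss the steady form, which is a narrow infection moving along with the front.

Book about 48 hours per replicate on the 24-cm plate, making twelve imager days plus changeovers. Start near a corner, put phage about 2 cm ahead, and cover with mineral oil. Analyse the first run before confirming the other five slots, checking that the gap at the front has reached a constant width and that infection and front move at the same speed.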